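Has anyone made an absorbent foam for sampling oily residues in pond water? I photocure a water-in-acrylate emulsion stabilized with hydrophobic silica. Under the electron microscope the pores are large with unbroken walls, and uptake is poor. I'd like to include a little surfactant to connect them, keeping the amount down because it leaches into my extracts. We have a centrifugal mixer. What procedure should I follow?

Add the surfactant, diluted in monomer, immediately before your final portion of water, and emulsify by shaking. Your centrifugal mixer is useful for dispersing silica, but it may fail to make a particle-stabilized emulsion.

Start with silica and initiator in the acrylate, holding back enough monomer to dilute the surfactant 1:1 by mass. Divide the aqueous phase into three. Shake in the first portion in 25-second bursts until it disappears, and repeat with the second. Now pour in the surfactant solution, add the third portion, shake to uniformity and cure.

If surfactant meets the particles at the outset, you may never get a stable emulsion. If it arrives after all the water, too little may cross the particle shells to open the walls. The idea behind the middle route is that the silica is mostly anchored while new droplet surface is still being made.

That explanation is unproven, reports are mixed, and the approach comes from a redox-cured hydroxyapatite system. For photocured silica, try all three timings at one dose and image broken pieces for holes between neighboring pores.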